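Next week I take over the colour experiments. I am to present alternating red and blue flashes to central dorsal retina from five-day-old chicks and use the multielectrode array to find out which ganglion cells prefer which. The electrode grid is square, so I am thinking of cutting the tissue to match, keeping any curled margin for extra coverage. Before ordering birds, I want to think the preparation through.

Matching the grid would leave four corners on a piece of chick retina, and at the bench those tend to be where spreading depression starts. A wave can suppress light responses over a small piece in a minute or two. If it arrived between my red and blue flashes, I could mistake the drop for a colour preference.

Coverage will have to come second. A square slab of about 4 × 4 mm is fine while I peel away the sclera, choroid and pigment epithelium. From the freed retina, though, I want a 2–3 mm piece with a curved outline all round. The folded margin goes as a precaution. Small injuries trigger waves, so the piece will travel by spoon and I will cut away anything the forceps damage.

That is a workable recipe, even without proof that the rounding itself helps. I will watch for a milky front and repeat a reference flash between colour blocks, and I will assign preferences only where that response holds steady.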